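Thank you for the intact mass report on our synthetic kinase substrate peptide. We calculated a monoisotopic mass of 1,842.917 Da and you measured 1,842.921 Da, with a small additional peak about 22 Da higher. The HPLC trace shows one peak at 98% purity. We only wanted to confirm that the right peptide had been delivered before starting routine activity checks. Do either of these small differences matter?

Neither difference matters, and the results support delivery of the right peptide. The measured mass is 0.004 Da above your calculation, or about 2 ppm, which is within the usual 5 ppm tolerance for a high-resolution measurement.

The small peak about 22 Da higher is almost certainly the sodium adduct, in which sodium replaces a proton and adds 21.982 Da. This commonly forms during ionisation from traces of sodium in solvents or glassware, and it will not affect your assay. Intact mass does not establish residue order, but together with a single HPLC peak at 98% purity, it is the normal standard of confirmation for a routine substrate. You can go ahead without further analysis.

When making your stock, remember that HPLC purity differs from peptide content. Counterions and water often account for 10 to 30% of the powder's weight, so use the net peptide content if supplied, or absorbance at 280 nm if the peptide contains tryptophan or tyrosine. This matters mainly for kinetic constants and comparisons between lots.

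Let the vial reach room temperature before opening, dissolve it in the supplier's recommended solvent (1 mM is about 1.84 mg of net peptide per mL), and keep small aliquots at −20 °C or below.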